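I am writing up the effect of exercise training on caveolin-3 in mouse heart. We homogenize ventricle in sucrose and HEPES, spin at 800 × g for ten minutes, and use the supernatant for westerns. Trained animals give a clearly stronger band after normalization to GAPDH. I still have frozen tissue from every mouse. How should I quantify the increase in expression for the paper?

Blot uncleared tissue before you call this an increase. Homogenize a piece of each ventricle in SDS buffer, heat it, and load equal tissue equivalents without spinning. That comparison gives the abundance figure for your paper.

Your sucrose buffer leaves membranes undissolved, so even 800 × g may remove much of the caveolin-3. If trained hearts lose less to the pellet, their band strengthens without any extra protein. GAPDH cannot correct for that, and neither can more mice.

Your present blots cannot show whether this happened, so homogenize matched pieces equally thoroughly in your usual buffer. Save some input and spin the remainder. Bring each pellet up to the volume of its supernatant, heat both in sample buffer, and load equal volumes rather than equal protein masses. Verify that pellet (P) plus supernatant (S) roughly matches the equivalent input, then compare p = P/(P + S) between groups.

A higher total supports increased abundance. A steady total with a lower p points to redistribution, which calls for imaging alongside a membrane marker. You may find both.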